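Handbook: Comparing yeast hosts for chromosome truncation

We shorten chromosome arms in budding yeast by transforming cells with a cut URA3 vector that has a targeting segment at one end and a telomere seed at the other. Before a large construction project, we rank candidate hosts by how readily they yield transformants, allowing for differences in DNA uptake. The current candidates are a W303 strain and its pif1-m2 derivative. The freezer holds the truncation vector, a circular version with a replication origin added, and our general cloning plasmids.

The usual approach is to divide colonies from the cut vector by colonies from its circular version, but that circle can give few or no transformants in pif1-m2 even though it needs no repair. The likely cause is its telomere seed, since Pif1 acts on telomeric DNA. A zero count leaves the ratio undefined, and a low count makes a poor host look good.

1. Choose a URA3 CEN/ARS plasmid with no telomeric sequence as the control for both hosts. This matters most, because the denominator must reflect competence alone.

2. Pilot this plasmid and the seed-bearing circle in both hosts. The failure is known for one vector in S288C and its mechanism is untested, so W303 may behave differently. Plate the whole pif1-m2 transformation with the seed-bearing circle undiluted, although heavy plating may still yield nothing.

3. Set the other dilutions from the pilot, because the seed-free plasmid can give more colonies even in wild type.

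4. Split each competent preparation, and give one portion 100 ng of cut vector and another 100 ng of seed-free control. Both counts then describe the same cells.

5. Read the raw counts first. If both circles fail, check competence and selection. If only the seed-bearing circle fails, and only in the mutant, suspect a plasmid incompatibility, which says nothing about truncation. Testing the same backbone without the seed would show whether the seed is responsible.

6. Divide each count by the fraction plated, then calculate efficiency as corrected cut-vector colonies divided by corrected seed-free colonies.

7. Measure both hosts this way in at least three independent experiments. Do not reuse parental values normalized to another plasmid, because a control that transforms better lowers every ratio.

The seed-bearing circle remains acceptable if its yield relative to the seed-free plasmid proves similar in both hosts.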